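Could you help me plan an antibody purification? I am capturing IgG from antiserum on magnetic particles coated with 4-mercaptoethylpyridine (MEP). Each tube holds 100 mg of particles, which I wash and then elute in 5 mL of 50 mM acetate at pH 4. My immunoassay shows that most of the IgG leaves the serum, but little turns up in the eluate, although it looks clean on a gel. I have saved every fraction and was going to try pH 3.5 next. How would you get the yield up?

I would stay at pH 4 and make the acetate ten times stronger. MEP releases protein by charge repulsion in acid, so a lower pH sounds sensible, but it may gain you nothing in dilute buffer. Your eluent suits a column. In a suspension at 20 mg/mL, expect it to release less than a fifth of the bound antibody, against roughly three quarters for 0.5 M acetate. Better buffering and weaker binding in moderate salt may both contribute.

1. Bind and wash in 50 mM Tris-HCl, pH 8, with no added salt. Skip water rinses, which may strip antibody.
2. Prepare 0.5 M total acetate from about 0.08 M sodium acetate and 0.42 M acetic acid, and adjust it to pH 4.
3. Fully resuspend your 100 mg of particles in 5 mL, mix for ten minutes, and collect the liquid on the magnet. Resist shrinking the volume, because at 60 mg/mL about half the antibody may stay bound.
4. Repeat the elution if you can accept the dilution. Two rounds should release around nine tenths.
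5. Use your immunoassay to calculate release as eluted IgG divided by (feed minus unbound minus wash IgG). Check albumin by SDS-PAGE. Purity may fall to about three quarters, so total protein would exaggerate your recovery.
6. Compare 0.05, 0.1, 0.25, 0.5 and 1 M acetate on aliquots at your real loading and particle concentration, and keep the weakest that meets your target. At 1 M, elution may add no purification, and the product may precipitate after freezing and thawing.

Do that comparison before committing the rest of your serum. These expectations rest on limited evidence with rabbit antibody and one non-porous adsorbent, and results are mixed between laboratories.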